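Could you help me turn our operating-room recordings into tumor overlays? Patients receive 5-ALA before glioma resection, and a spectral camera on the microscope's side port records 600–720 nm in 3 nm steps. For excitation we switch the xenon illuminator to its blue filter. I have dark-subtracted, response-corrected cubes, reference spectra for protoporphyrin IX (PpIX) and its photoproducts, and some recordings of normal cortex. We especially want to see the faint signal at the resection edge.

The most important choice is to let the background rise as well as fall. Some white lamp light passes the blue filter and reflects off tissue. It grows toward the red, can outweigh autofluorescence, and survives both your corrections. The usual falling background would push it into the residuals and fluorophore amplitudes.

First, fit every pixel as F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, where Pₖ are your photoproducts. Require a and cₖ to be nonnegative, and leave b₀ and b₁ free.

Second, inspect residuals from normal cortex and glare. A line is a practical choice that has not been proven optimal, so add curvature or a measured leakage spectrum if a systematic pattern persists.

Third, calculate the covariance s²(AᵀA)⁻¹ from the design matrix A and residual variance s². Take the 99.99% confidence half-width h for a, roughly four standard errors. Draw the overlay with opacity max(0, 1 − h/a), or zero when a is zero. Blood changes the detection limit too much for a single cutoff.

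Agreement with histology will need separate testing.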